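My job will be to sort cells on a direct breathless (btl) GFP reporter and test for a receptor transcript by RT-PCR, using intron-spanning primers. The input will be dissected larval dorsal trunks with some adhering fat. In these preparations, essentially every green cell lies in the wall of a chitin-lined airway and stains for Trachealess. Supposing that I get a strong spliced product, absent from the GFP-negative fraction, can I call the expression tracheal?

Genomic DNA is the stock worry, but it would give a longer product with these primers.

I pause instead over letting fluorescence name the cells, since any other population sharing a marker gets collected and mistaken for the target. From whole embryos, btl brings along midline, amnioserosa, lateral ectoderm and endoderm, with trachealess enriched only about twofold, and no midline control can repair that.

But this requires other green cells in the starting material. Mine is dissected, and both anatomy and an independent stain identify its green cells as tracheal. I'll sort as usual and, given that result, report that larval tracheal cells express the receptor transcript.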